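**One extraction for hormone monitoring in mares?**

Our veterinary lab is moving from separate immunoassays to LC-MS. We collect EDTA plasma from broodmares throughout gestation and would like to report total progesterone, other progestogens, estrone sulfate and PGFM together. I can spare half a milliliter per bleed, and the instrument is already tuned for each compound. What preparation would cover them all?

Treat the plasma briefly with proteinase K, then precipitate with zinc sulfate and methanol and clean up on HLB. The enzyme is the step to remember. Many of these hormones ride on proteins, so a straight crash can send them to the bottom of the tube. Cutting up the carriers probably lets them escape. Phosphoric acid sounds like an easier way to release them, but it can leave you with less.

Mix your 500 µL with internal standards at 4 °C for 5 minutes. Pipette in 10 µL of proteinase K at 20 mg/mL and 10 µL of 0.25 M CaCl2, then shake hard for 15 minutes at 37 °C.

Follow with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol to remove protein that would foul your column. Shake for 10 minutes and spin for another 10 at 3,200 × g, both at 4 °C. Transfer 750 µL into 450 µL of water, which brings methanol to around 25%. Load that directly onto a conditioned cartridge with about 20 mg of HLB. Rinse with 1 mL of water and 1 mL of 5% acetonitrile, then collect in 1 mL of acetonitrile.

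Stay away from MTBE and strong anion exchangers, as either could cost you the estrone sulfate.

The evidence is thin, and horse binding proteins may behave differently, so compare native yields with and without enzyme in pregnant and nonpregnant mares. Try several incubation times to find the plateau. Also spike at three levels before and after preparation: recovery is 100 times the before/after ratio of raw areas, adjusted for the share of supernatant taken. Normalizing to internal standards would mask the losses. Finish with an enzyme blank and a reference plasma.

Brief warming is generally tolerated, but check stability separately if you later add parent prostaglandins.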